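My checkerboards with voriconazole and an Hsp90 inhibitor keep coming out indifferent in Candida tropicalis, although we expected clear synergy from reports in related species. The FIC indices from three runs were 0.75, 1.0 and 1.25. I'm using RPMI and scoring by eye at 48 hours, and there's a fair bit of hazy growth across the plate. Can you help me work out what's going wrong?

That haze is probably azole trailing, which blurs visual endpoints and can hide synergy. I'd check these in order:

1. Read OD530 at 24 hours, using 50% inhibition throughout, MOPS-buffered RPMI at pH 7.0 and 500 to 2,500 cells/mL. Clearer endpoints would implicate trailing.

2. Check the Hsp90 inhibitor using fresh stock and C. albicans SC5314 as a positive control. Haze in cell-free drug wells suggests precipitation.

3. Extend the ranges if either MIC is off scale. If the inhibitor has no MIC, report the voriconazole fold shift.

Hsp90 inhibition can remove tolerance without shifting the MIC, so spot 3 µL per well onto drug-free agar at 48 hours. If survival is also unchanged, try another inhibitor, such as radicicol, and more isolates, since the indifference may be real.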